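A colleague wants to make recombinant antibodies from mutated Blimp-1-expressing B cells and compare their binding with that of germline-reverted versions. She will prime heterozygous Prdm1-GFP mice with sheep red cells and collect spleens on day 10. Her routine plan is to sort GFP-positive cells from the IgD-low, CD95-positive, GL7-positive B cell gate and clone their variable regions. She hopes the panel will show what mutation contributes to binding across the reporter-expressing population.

The resulting panel would be presented as covering that population while omitting one of its mutated groups, the GFP-bright cells with little or no GL7. She can reasonably recover them by keeping her other B cell gates and replacing the GL7 cutoff with a plot of GL7 versus GFP.

She should still leave out GL7-negative dim cells and conventional plasma cells, since most would have no mutations to revert. I recommend cloning from both her original GL7-positive reporter-expressing cells and the additional bright fraction.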